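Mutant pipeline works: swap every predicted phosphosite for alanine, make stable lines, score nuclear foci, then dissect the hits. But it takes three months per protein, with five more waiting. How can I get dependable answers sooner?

I'd stop making stable lines for the first pass and screen all five proteins together by transient transfection. Order the wild-type and alanine versions as synthetic genes in one tagged vector, transfect in 96-well imaging plates, and fix at 24 to 48 hours. Once the DNA arrives, three independent repeats should take two or three weeks.

The main risk is that overexpression creates or hides foci. Use a weak or doxycycline-inducible promoter and a monomeric tag, score a few hundred cells per condition automatically in CellProfiler, and compare only cells with matched nuclear intensity. If the endogenous protein could carry the mutant into foci, deplete it by siRNA and make the constructs resistant at synthesis. Run a known hit and a known negative from your finished work first, since reproducing those tells you whether to trust the shortcut.

Before ordering, check disordered regions for binding motifs, where alanine can give false hits by weakening binding regardless of phosphorylation. Unless the partner recognises the phosphate itself, spare each motif's whole footprint in the main mutant. Boundaries vary by partner, but for DYNLL1 allow the anchor, at least five residues upstream and a couple downstream. Test the spared sites separately, singly and together, since small losses can add up, and check partner binding in any hits.

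You can also shorten the dissection. Prioritise sites that are conserved and have been observed in PhosphoSitePlus or your own mass spectrometry, and leave out those that AlphaFold suggests are buried, where alanine may simply disturb folding. For each hit, split the sites into three or four clusters and test them in one round, both mutating each cluster alone and restoring it in the alanine background. The add-backs catch redundant sites that single mutants miss.

If your cells transfect poorly or expression is too uneven, use inducible lentiviral pools, which are usually ready in two to three weeks with no cloning. Flp-In T-REx pools give more uniform expression if that host suits your biology. Choosing an inducible lentiviral backbone now lets the same plasmids serve for both screening and follow-up.

Save stable lines or knock-ins for the few mutants you intend to publish, and confirm that those sites are really phosphorylated, by Phos-tag gel with a phosphatase control or by mass spectrometry.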